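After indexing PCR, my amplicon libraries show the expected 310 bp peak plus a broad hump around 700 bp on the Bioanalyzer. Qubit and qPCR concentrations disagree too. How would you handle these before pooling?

The hump is most likely bubble product from overamplification. Once primers run low, unrelated strands anneal by their adapters and migrate slowly. These libraries usually sequence fine, so I would pool by qPCR, size-corrected to 310 bp. Qubit tends to underestimate them because they are partly single-stranded.

To confirm, dilute an aliquot about tenfold into fresh PCR mix with P5 and P7 primers, run one or two cycles, clean up and rerun it.

- If the hump collapses into the 310 bp peak, it was bubbles. You can pool the originals, or recondition every library if your facility needs a clean trace.
- If it persists, suspect a real longer product, such as a concatemer or off-target amplicon. Gel purify the 310 bp band, or remove large fragments with about 0.6x beads and recover the library from the supernatant, then requantify.
- If qPCR reads well below Qubit, check your dilutions and standards, then suspect incomplete adapter addition and repeat the indexing.

Run the qPCR in triplicate at 1:10,000 and 1:100,000. Avoid size selecting bubbles away, since they contain good library. If balance is critical, a shallow sequencing run will let you repool by read counts.

Next time, use a few nanograms of template and about eight indexing cycles, since overcycling also adds chimeras and skews counts.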